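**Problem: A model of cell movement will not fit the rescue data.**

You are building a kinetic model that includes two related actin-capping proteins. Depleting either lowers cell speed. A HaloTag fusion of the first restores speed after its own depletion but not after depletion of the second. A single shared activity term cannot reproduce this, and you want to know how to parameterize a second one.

**Action:** Before adding a term, repeat the failed rescue with untagged, knockdown-resistant protein. A fusion can fully restore its own function yet be too impaired to replace a relative. Test both untagged proteins and the fusion in both depletions, against unrescued and normal cells, and compare expression by immunoblot. If the untagged first protein substitutes, allow shared activity at that dose. A separate term is supported if it still fails despite adequate expression and self-rescue, while the second succeeds. How often tags mislead this way is unknown, so let this comparison decide.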